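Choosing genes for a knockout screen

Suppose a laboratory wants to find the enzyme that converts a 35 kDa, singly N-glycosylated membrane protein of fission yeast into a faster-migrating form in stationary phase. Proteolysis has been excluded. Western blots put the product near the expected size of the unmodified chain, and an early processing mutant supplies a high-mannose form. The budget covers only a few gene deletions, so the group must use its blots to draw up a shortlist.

A hasty shortlist would contain only enzymes that detach whole glycans, and would miss the responsible gene if the product retains a sugar. Establish the end point before choosing candidates.

Prepare complete Endo H and PNGase F digests of the mutant protein, quenching SDS with nonionic detergent for the latter. These carry one GlcNAc and no sugar, respectively. The 0.2 kDa difference can produce a visible step at this protein size, as electrophoretic mobility is not set by mass alone. Run untreated material, the Endo H digest, the PNGase F digest and the stationary-phase product side by side, keeping bands sharp and comparable.

Provided the digests separate repeatably, a product above the PNGase F band favors trimming enzymes, including endoglycosidases. A product level with it favors complete removal. Without separation, both classes stay on the shortlist. Digest the product with PNGase F too: movement demonstrates remaining glycan, although immobility excludes nothing.

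The step is known from a single protein and may partly reflect the aspartate that PNGase F creates. Mass spectrometry of the product is therefore worthwhile before committing to expensive deletions.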